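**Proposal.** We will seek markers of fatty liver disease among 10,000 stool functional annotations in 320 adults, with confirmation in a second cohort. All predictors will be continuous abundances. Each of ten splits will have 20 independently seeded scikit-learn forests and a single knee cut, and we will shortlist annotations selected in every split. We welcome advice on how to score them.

**Review.** Having far more predictors than people invites chance findings, but the second cohort addresses that.

An all-splits rule makes me think of fragile rankings, since a single miss disqualifies a feature. A variable score, as SHAP can be here, may empty the list without harming accuracy. Repeated pruning of easily separated classes can also discard useful features, making earlier rounds worth inspecting.

You cut only once, however, and your conditions suit the library's default, Gini importance. Its preference for features with many distinct values is chiefly a difficulty when categorical and continuous predictors are mixed, and yours are all continuous.

Use the ordinary `feature_importances_`, average the 20 normalized vectors, and keep annotations above the knee. Labs differ on whether Gini is more reproducible than SHAP, so make the routine check that your unanimous list levels off as splits are added.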